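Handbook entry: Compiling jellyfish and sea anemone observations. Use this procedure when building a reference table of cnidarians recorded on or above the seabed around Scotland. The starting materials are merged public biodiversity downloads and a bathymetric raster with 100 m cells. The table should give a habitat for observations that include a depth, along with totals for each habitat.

Cell-level bathymetry puts about half of pooled northern European records with depths below the seafloor, so deleting mismatches is no small edit.

1. Count bottom dwellers and other taxa in a random sample with depths, before and after cell filtering, because outcomes vary among labs.
2. Exclude records reported beyond 500 m depth on that contour's shallow side. This coarse test catches very few.
3. Compare the rest with their cells, allowing for depth accuracy. Keep failures flagged and unassigned, since valid samples can fail.
4. List each check's loss separately, so neither hides the other.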